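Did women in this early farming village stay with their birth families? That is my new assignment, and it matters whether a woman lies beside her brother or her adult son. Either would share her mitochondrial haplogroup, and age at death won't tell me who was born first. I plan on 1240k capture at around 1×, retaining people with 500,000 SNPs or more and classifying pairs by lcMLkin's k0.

A son inherits one copy of every autosome from his mother, whereas siblings share patches covering about three quarters of the genome. Yet with data like mine, lcMLkin can cluster mother and son as siblings while getting other pairs right. An incomer would look locally born.

So I'll impute individually with GLIMPSE and count and total ancIBD segments over 12 cM, looking for whole chromosomes versus patches. For unclear pairs, flat mismatch rates across 1 Mb windows would favour a son. I'll count a brother only when these patterns and other relatives agree, leaving unsettled pairs untyped.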